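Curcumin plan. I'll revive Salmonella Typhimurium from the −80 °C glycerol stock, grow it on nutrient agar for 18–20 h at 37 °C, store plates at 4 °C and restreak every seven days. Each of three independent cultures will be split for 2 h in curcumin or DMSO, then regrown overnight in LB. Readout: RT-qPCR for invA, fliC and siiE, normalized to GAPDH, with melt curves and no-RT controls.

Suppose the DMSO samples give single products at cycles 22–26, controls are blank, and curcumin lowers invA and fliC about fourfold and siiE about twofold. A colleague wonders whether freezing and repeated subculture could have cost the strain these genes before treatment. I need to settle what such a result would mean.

Your assay responds to cDNA copied from each transcript, so a strain lacking these genes would give no specific product in either arm. Single products at cycles 22–26, with blank no-RT controls, show that the target sequences are present and transcribed in the DMSO cultures. Each curcumin sample came from the same split culture, so it started with the same genes. These are also chromosomal loci, which freezing and weekly restreaking are unlikely to remove.

A subtler possibility is that some cells had lost the genes and curcumin selected for them. To produce a fourfold fall, those cells would have to make up about three quarters of the treated population, with losses at separate loci, in all three cultures. That is far-fetched after one two-hour exposure.

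The ratio also responds to the reference transcript and to growth state. A rise in GAPDH (gapA) would lower all three targets equally, so it cannot alone explain the fourfold and twofold pattern. Growth phase does influence these genes, but overnight regrowth should largely even out a modest initial delay. Similar harvest densities and raw reference cycles would confirm both points.

The result would mean that cultures regrown after curcumin exposure contain about fourfold less invA and fliC transcript, and twofold less siiE transcript, relative to GAPDH than their matched controls. Prior gene loss would not explain it, and your DMSO samples already answer your colleague. Describe it as lower expression after treatment and regrowth, since the measurement does not establish direct repression by curcumin.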